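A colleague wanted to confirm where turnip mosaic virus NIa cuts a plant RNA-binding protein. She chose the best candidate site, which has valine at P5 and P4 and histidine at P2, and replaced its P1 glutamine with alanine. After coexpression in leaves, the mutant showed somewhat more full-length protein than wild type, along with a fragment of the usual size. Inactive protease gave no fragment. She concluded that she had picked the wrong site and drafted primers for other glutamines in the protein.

It is too early to abandon this site. Her conclusion assumes that losing the glutamine always prevents cleavage, but NIa sometimes tolerates another P1 residue when it has valine at P4 and a small residue at P1′. Her mutation provides that arrangement one residue upstream. The former P5 valine becomes P4, the histidine becomes P1, and the introduced alanine becomes P1′. A gel cannot distinguish those products from the original ones.

She should lay out the mutant from P8 to P3′ and examine cuts displaced by one or two residues on either side, flagging P4 valine combined with P1′ alanine, serine, glycine or threonine. With the upstream register flagged, the next construct should carry alanine at both P2 and P1 and be scanned in turn.

All three versions, tagged at both ends, should then be run together against active and inactive protease. If the fragments vanish in the double mutant, her original assignment is supported. Extra full-length protein alone does not establish resistance. The shift remains a likely explanation with thin evidence behind it, and proving it would require mapping the fragment ends.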